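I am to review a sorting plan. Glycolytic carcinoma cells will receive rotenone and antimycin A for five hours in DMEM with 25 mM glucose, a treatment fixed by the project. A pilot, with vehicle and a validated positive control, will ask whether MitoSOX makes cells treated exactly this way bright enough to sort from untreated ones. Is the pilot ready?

I notice that the cells will be well fed. A system with reserves can conceal a response, which misleads anyone who generalizes from the comfortable case. Here glucose may hold MitoSOX near baseline, probably by supporting ATP and antioxidant production, although the same inhibitors without glucose can raise it greatly. Reports are mixed, so I would check both media before claiming that these drugs cannot induce superoxide.

But nobody is making that claim. We want to know whether this exact treatment yields sortable cells. If glucose keeps them dim in the pilot, it will keep them dim on sorting day, and "no" will be the correct answer. The validated control will expose any staining failure.

I will approve the pilot as written: treat, stain, wash and promptly compare the live-cell distributions.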